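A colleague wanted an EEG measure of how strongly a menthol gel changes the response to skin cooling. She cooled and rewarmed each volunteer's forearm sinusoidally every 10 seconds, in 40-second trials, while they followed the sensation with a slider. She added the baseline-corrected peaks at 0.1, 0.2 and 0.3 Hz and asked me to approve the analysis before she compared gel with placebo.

I advised scoring 0.1 Hz alone. Continuous rating can add peaks at the harmonics while barely changing the fundamental, so her sum could mistake a change in slider use for an effect on sensation.

She should high-pass at 0.02 Hz or lower and first remove brief evoked responses, whose repetition can imitate a slow oscillation. For every trial s0, a 0.5-second moving mean gives s1. Passing s1 through a 2-second median filter and a Gaussian of 1-second full width at half maximum gives s2. She should Fourier transform s0 − s1 + s2 and average log power across trials at preselected central electrodes to obtain L. Her score is L(0.1) − [L(0.075) + L(0.125)]/2.

Scores must exceed zero across volunteers, and phase coherence across trials must beat a random-phase null. Otherwise, she has no reliable response.

A harmonic belongs only if it persists in runs without the slider, and it should be estimated there. Evidence for the fundamental's independence from rating is thin, so even that score is provisional until she records those runs.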